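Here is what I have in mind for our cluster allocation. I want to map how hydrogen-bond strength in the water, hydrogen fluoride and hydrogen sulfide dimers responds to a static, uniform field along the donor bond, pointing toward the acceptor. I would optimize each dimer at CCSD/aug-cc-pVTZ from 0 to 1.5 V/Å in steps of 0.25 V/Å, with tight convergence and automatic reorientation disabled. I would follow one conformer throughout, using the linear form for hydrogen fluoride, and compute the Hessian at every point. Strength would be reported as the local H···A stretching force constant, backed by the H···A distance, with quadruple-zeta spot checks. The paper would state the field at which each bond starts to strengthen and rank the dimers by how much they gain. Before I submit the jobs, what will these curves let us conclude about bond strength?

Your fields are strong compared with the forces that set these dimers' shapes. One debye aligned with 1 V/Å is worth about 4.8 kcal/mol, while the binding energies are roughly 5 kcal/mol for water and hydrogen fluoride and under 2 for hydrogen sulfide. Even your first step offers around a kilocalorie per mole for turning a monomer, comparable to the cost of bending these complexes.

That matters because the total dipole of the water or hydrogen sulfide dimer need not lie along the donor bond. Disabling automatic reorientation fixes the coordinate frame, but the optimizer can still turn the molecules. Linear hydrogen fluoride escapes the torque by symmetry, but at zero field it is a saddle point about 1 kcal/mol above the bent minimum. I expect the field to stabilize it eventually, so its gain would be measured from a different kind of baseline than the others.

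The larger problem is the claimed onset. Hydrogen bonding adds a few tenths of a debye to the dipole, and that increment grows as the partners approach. That favors the dimer, but does it make the pair harder to separate? Once apart, each monomer can turn its own dipole along the field, and that gain could cancel the extra attraction at low fields. Your force constant and distance describe only the bottom of the well and contain nothing about the separated molecules. They could therefore give a different onset from the binding energy, and a different ranking too, since water and hydrogen sulfide gain by turning while linear hydrogen fluoride is already aligned.

As planned, the curves would establish only how the stiffness and length of each contact change. Before submitting, add monomers optimized and aligned in the same field at every step. Define strength as their summed energies minus the dimer energy, preferably from CCSD(T) extrapolated to the basis set limit, and take both onset and ranking from that. Your Hessians already supply donor stretching shifts as supporting evidence. Check that each donor bond stays along the field, and label linear hydrogen fluoride as a constrained reference wherever its bends are imaginary.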